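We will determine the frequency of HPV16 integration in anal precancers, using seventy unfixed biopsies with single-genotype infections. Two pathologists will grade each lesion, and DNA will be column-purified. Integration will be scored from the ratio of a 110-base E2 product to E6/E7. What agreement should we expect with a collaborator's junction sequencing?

This entrusts a diverse category to one recognition site, an arrangement that loses any member not registering there. A fly antibody, for instance, misses one splice form of its protein, probably because that form lacks the segment it binds.

Your unseen forms would be integrants that preserve those 110 bases. I suspect that sequencing will find junctions in some lesions you call episomal, though cervical miss rates may not transfer.

Only disruption of the amplicon itself moves the ratio. Please substitute five 1–2 kb tiles running from E1 through the late genes to L1, plus a length-matched E6/E7 reference, and score the most depleted tile. Set cutoffs using intact controls, then use the sequencing to test whether breakpoints lie in the tiles that drop.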